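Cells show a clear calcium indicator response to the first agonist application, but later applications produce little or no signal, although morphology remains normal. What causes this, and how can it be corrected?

The likeliest cause is receptor desensitisation, followed by incomplete refilling of calcium stores. Use brief pulses of 10 to 30 seconds near the EC50, with 5 to 15 minutes of thorough washing between them. Include 1 to 2 mM calcium in the wash, since stores cannot refill without it.

To tell the causes apart, wait until the response fails, then apply an agonist for a different calcium-mobilising receptor, such as 100 µM ATP if your cells respond to it. A normal response points to desensitisation of the first receptor. If that also fails, try 1 to 5 µM ionomycin in calcium-free buffer. A much smaller rise than in unstimulated cells suggests depleted stores.

Then restore calcium with ionomycin still present. A weak signal now, especially with a fading baseline, suggests bleaching or dye leakage, so reduce illumination or add 1 to 2.5 mM probenecid for leakage. If you use perfusion, also pipette fresh agonist directly before the ionomycin test to exclude failed delivery.

A lower-affinity indicator such as RCaMP can respond well to ionomycin yet miss small rises. If you need to know whether later responses are absent or just smaller, repeat in parallel cells with a high-affinity indicator such as YC-Nano50.

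Some receptors, such as protease-activated receptors, will not recover within a recording. In that case, use one application per coverslip or well and compare treatments in parallel.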